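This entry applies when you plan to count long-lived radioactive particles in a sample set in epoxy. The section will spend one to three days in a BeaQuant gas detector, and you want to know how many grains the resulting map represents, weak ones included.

Most people would count every spot above background, but air pockets in thick sections also make weak spots.

1. Polish to below about 100 µm, because this removes nearly all pocket signals.
2. Plot each doubtful spot's fraction of counts in 25 equal time bins. On average, pockets rise for hours and then plateau, particles stay level, and dust fades.
3. Plot confirmed particles (including faint ones), isolated pockets and intact blank resin from that run, because real grains might drift too.
4. Exclude rising spots as probable artifacts only when pockets rise and both other references stay flat.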